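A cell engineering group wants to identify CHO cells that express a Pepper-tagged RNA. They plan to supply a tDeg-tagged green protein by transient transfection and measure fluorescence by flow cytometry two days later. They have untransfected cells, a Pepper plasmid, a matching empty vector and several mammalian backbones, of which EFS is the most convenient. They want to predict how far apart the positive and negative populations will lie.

A simple model shows what sets the separation.

1. Let reporter be synthesized at rate s. Let degradation remove unbound reporter U at rate VU/(K + U), where V is the maximum rate and K is the level giving half that rate. Growth dilutes it at rate gU.

2. Without Pepper, the steady state satisfies s = VU/(K + U) + gU. Transient expression only approximates this.

3. When s is well below V, U is about sK/V, which is small. When s substantially exceeds V, U approaches (s − V)/g, and the negative cells glow.

4. Pepper adds a protected pool B. With brightness b per molecule and autofluorescence A, the negative signal is A + bU. The positive signal is A + b(U′ + B), where U′ is the reporter still unbound.

5. Activation is therefore R = [A + b(U′ + B)]/(A + bU). At very low expression, A dominates and R approaches one. At high expression, Pepper limits B, unbound protein dominates and R again approaches one. Good contrast exists only in between.

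6. A promoter's reputation cannot locate that window. In transiently transfected HEK293T cells, even EFS can overshoot, giving roughly twofold activation where UbC gives around tenfold and the weaker miniCMV somewhat less than UbC. Overload is an inferred explanation, and CHO cells at two days may rank differently.

7. Build UbC and miniCMV versions alongside EFS. Measure each with and without Pepper at two days, keeping Pepper expression comparable. Calculate R from the two means, and state whether A was subtracted, because subtraction raises R.

8. Choose the highest R with a nearly dark control and usable signal. Confirm degradation against an untagged reporter on the same promoter. If a correctly built reporter still glows alone, compare transcripts by qRT-PCR and weaken the promoter.

9. If signal is scarce, raise b, for example with a split-GFP array, since raising s risks restoring the background.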